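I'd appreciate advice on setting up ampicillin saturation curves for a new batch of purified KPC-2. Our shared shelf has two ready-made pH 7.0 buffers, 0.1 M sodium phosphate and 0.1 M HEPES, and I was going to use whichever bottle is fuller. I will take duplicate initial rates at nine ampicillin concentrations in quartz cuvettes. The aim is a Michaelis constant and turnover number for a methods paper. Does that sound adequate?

Use the HEPES, but dilute it tenfold. The final assay should contain 10 mM HEPES, 150 mM NaCl and 0.1 mg/mL BSA, with the pH checked at 7.0.

Neither bottle is suitable at full strength. Phosphate inhibits KPC-2 competitively, with an apparent Ki of only about 7 mM, and it raises the ampicillin Km. Because kcat shows no consistent change, a normal turnover number would not alert you. HEPES looks innocent when judged by its weak inhibition of nitrocefin hydrolysis, yet the cephalothin Km is about three times higher at 100 mM than at 10 mM.

To find how much HEPES matters for ampicillin, record replicated curves at several strengths from 10 to 100 mM. Give them all the same pH, and adjust NaCl so that ionic strength stays level. Fit each curve and plot Km and kcat against buffer concentration. A slope in either means that the constants are tied to the mixture.

Publish the 10 mM HEPES constants, with the exact composition and that plot alongside them.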